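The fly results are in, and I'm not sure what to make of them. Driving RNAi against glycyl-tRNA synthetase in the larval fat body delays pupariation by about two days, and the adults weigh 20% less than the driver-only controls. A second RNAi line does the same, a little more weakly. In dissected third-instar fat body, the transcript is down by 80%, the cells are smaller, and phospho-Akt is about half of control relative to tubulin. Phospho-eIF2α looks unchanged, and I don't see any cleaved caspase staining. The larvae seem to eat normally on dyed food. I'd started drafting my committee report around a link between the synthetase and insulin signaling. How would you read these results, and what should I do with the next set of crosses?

My best bet is that reduced protein synthesis in the fat body is slowing growth, with insulin signaling affected secondarily. Unchanged phospho-eIF2α can't exclude even a severe translation defect, since it reports only one route to inhibition, and your phospho-Akt drop could reflect less total Akt.

1. Cross the same driver to RNAi against two other synthetases, a ribosomal protein and GFP, alongside both existing lines.
2. Measure puromycin incorporation and phospho-Akt over total Akt in fat body, matching larvae by stage and density. Do this for every line, since equally deep knockdowns can affect translation very differently.
3. Score pupariation and adult weight, separating the sexes.

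If comparable translation defects give comparable phenotypes, the effect is probably general. If glycyl-tRNA synthetase stands out from controls that lower translation as much, test insulin responsiveness in explants and rescue with RNAi-resistant wild-type versus catalytically inactive enzyme.

For the committee, report that normal growth requires the synthetase in fat body, with insulin signaling as one hypothesis and protein synthesis still to be measured.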